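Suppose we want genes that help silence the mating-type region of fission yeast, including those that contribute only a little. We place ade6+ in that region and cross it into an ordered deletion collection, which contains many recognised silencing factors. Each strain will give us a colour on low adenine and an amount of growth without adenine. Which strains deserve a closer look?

Most of you would pick the pink ones. At the centromere, however, intermediate growth is richer in known silencing genes than intermediate colour, while strong defects show about equally in both. That isn't established for this site, so we check. Sort each readout into four classes, and divide known genes by strains in each. Extend your list until known genes stop appearing, making sure mild mutants are on it. Begin with the top two growth classes, prefer colour only if your known genes do, and confirm hits by measuring the region's native silenced transcripts.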